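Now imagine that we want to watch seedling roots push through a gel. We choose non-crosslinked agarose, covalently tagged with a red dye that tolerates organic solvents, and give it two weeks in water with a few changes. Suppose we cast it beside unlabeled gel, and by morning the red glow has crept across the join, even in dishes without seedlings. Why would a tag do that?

Test for mobile dye by photobleaching a spot in recast gel under growth medium, with a free-dye gel to confirm that recovery is detectable. Creeping color suggests unbound label. We know that FAM-labeled agarose can retain it through weeks of occasional water changes, though we don't know why. For our red dye, that is a risk to check.

If the spot refills, first try dissolving the agarose in DMSO, precipitating with acetone and soaking overnight in acetone. Success depends on this dye's solubility too, so retest, and sow only when spots stay dark.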